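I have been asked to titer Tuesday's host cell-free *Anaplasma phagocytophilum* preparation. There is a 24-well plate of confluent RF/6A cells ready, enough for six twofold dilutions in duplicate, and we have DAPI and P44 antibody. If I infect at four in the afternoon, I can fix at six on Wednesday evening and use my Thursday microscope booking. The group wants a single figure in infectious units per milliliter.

Ordinarily I would wash and leave the plate alone, but after 26 h my count could be around a quarter of what it should be. Vacuoles begin discharging bacteria at about 18 h, so I would miss emptied originals and score some of their offspring. No multiplier reliably repairs that. Since discharge needs bacterial protein synthesis, I will bring every well to 105 µM chloramphenicol at 16 h, which is eight on Wednesday morning. With the drug left on until fixation, each full vacuole should still represent one infectious unit from Tuesday.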